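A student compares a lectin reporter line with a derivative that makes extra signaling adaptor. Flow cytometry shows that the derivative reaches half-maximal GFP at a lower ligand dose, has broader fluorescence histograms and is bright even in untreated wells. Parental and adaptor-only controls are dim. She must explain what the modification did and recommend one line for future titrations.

A quick verdict of "spontaneously active, but a better sensor" would assume both that untreated wells lack ligand and that sensitivity guarantees discrimination.

**1. What most likely activates the untreated cells?**

The lectin recognizes glycans already in the culture, including those on the cells themselves. Additional adaptor makes this weak input visible. Support comes from a narrow range of systems, so she should test it.

**2. Which experiment addresses that explanation?**

She should compare ordinary medium, a competing monosaccharide and a nonbinding one, such as 25 mM mannose and 25 mM galactose for dectin-2. About 48 hours of culture lets stored GFP decline before a 16-hour mock stimulation. Recognition is supported if only the competitor reduces fluorescence and unrelated signaling is unharmed.

**3. How should she choose between the lines?**

She should estimate capacity by maximizing H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, with H = −Σp log₂p, and correct for finite sampling. Higher capacity means better dose discrimination. Broader, overlapping histograms can make the brighter, more sensitive derivative the less informative choice.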